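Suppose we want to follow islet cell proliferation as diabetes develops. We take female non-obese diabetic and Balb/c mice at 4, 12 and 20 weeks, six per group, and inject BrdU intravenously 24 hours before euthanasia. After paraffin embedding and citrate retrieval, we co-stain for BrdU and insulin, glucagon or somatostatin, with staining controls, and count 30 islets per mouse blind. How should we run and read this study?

BrdU can enter DNA during repair and can disturb division, so the label itself deserves attention first. Repair usually replaces short patches, incorporating orders of magnitude less than genome replication, and is unlikely to give strongly stained nuclei. Toxicity mainly concerns sustained or high exposure, whereas a single injection is cleared within roughly an hour or two. Neither effect should explain a sizeable strain difference. The 24-hour interval does allow labelled cells to divide, so the index reflects cells in S phase at injection and their surviving daughters.

Fixation, paraffin processing and hot citrate are generally compatible with these hormones, and the heating helps expose BrdU. Labelled gut from each mouse would confirm both delivery and retrieval. Insulin staining can nevertheless fade in degranulated beta cells of diabetic mice. This should matter mainly at 20 weeks, when glucose measurements and Nkx6.1 staining would help interpretation.

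BrdU also labels the dividing lymphocytes that invade NOD islets. With adult beta-cell labelling at roughly 1% or less, counting all labelled islet nuclei would seriously mislead. The hormone co-stains address this, provided that a nucleus is accepted only when enclosed by hormone-positive cytoplasm in a thin optical section. CD45 staining of heavily infiltrated islets would verify those assignments.

The study can therefore run as designed, with BrdU read as a valid proliferation marker. Results should be expressed as double-positive cells per total cells of each hormone type, against age-matched Balb/c mice, alongside glucose and insulitis scores. Labelling should be highest at 4 weeks and fall with age in Balb/c mice, while surviving NOD beta cells will probably show relatively increased labelling during insulitis. Such an increase can coexist with falling beta-cell mass, and sparse delta-cell counts will support only large differences.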